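Concentrated, desalted diatom medium can hold a sulfated sugar polymer and yet give nothing when the enzymes meant to detect it are added. Other sulfated polymers retained with it possibly inhibit them. An extra chromatography step lets the assay work.

My other reading concerned peptides that cells display to the immune system. Standard desalting before mass spectrometry can reduce the number identified, partly through losses and partly, it seems, because detergents and polymers come through and dampen the signal. In both cases, I notice, a preparation step keeps the troublemakers together with the target.

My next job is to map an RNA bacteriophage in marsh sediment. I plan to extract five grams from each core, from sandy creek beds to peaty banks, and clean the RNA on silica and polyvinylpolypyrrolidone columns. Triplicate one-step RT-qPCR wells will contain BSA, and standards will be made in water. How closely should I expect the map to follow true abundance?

My columns could be like that desalting step, passing humic matter along with the RNA. If so, the reaction will struggle as the diatom enzymes do, and the peaty banks will appear poorer in phage than they are. I could mistake a map of organic matter for phage ecology.

Both readings suggest different purification, but there is a cheaper first move that I couldn't have deduced from them. With water concentrates, T4 gene 32 protein can advance detection by some five to eight cycles where BSA manages one or none. Other labs get mixed results, and sediment may behave differently.

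I'll add it at 25 ng/µL with 400 ng/µL non-acetylated BSA, and compare that against BSA alone, spiking phage RNA into peaty extracts and water. After allowing for native phage, the gap should shrink if it helps. Every core will get a spike check, and any still over two cycles late will be diluted or repurified.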